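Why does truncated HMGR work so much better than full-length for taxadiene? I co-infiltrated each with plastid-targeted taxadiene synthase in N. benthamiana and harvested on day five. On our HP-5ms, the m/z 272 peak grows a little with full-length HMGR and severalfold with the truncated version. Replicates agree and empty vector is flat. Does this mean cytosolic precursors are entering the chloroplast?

You may be measuring something the plant makes itself. HMGR raises a native N. benthamiana compound, and the truncated enzyme raises it far more. Its structure is unknown, but it shares 272, 257, 122 and 107 with taxadiene and emerges only about 0.1 minute earlier. That could explain your whole pattern, including the flat empty vector.

Infiltrate each HMGR with no synthase, alongside your existing groups, and record m/z 30–300. If the peak appears without synthase, you have interference. In the combined samples, look for 218, 203, 175 and 147 toward the front of the peak, comparing against authentic taxadiene and the HMGR-only spectra.

Then tune the ramp or swap columns until a blend of synthase-only and HMGR-only extracts gives two peaks. Count only the one that needs the synthase and has taxadiene's complete spectrum. If you cannot split them, call the effect undetermined, since background subtraction assumes the synthase doesn't affect the other compound.

Some exchange between compartments is possible, but your synthase mainly uses the plastid MEP pathway, so exclude interference first.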